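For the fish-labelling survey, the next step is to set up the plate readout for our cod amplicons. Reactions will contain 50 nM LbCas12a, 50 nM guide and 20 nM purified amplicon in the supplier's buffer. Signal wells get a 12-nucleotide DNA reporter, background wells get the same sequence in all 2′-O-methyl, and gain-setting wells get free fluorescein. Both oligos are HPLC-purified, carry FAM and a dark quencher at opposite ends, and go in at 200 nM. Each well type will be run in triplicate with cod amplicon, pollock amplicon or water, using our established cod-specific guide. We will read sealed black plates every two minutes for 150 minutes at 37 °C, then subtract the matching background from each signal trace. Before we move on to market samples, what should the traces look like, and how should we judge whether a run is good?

With 20 nM cod amplicon and only 200 nM reporter, each activated enzyme needs about ten cuts to finish the job. We expect the DNA reporter signal to climb steeply and plateau within minutes to tens of minutes, perhaps already raised at the first read. Pollock and water should stay low and nearly flat. Cross-reaction is unlikely with an established guide, and the pollock wells would expose it. HPLC purification limits free dye, sealing limits evaporation, and fluorescein lets us set the gain below saturation.

The subtraction, however, depends on the 2′-O-methyl oligo staying intact beside activated Cas12a. The modification should slow cleavage greatly, but we are not sure it prevents it over 150 minutes with this much active enzyme. Any slow cutting would raise the background only in cod wells. Once the DNA signal had levelled off, the corrected trace would sag, and we might blame bleaching or understate a true positive. The plate already tests this, because we can compare the methylated reporter with cod against the same reporter with pollock or water. Drift shared with fluorescein would point to temperature or optics, while a constant offset between the oligos would probably reflect different quenching.

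We will run the plate as designed and inspect the raw traces before subtracting. A good run has closely agreeing triplicates, steady fluorescein after warm-up, a prompt cod rise to several times the water signal, and pollock close to water. If all the methylated traces stay flat, the planned subtraction stands. If that background climbs only with cod, we will read it as reporter cleavage in an otherwise working assay and use the DNA reporter with water as our blank, both here and for the market samples.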